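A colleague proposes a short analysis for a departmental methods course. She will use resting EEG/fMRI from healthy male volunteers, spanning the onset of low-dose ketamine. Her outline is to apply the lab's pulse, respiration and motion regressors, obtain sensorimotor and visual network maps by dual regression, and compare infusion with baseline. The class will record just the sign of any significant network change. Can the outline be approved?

Early ketamine scans can give opposite overall answers under different cleaning when connectivity is measured as correlations between nodes. Physiological regression then favours increases, while removing noise components through independent component analysis (ICA) favours decreases. This outline, however, takes its maps from dual regression and asks only for a sign. With that measure, ketamine produces decreases under either kind of cleaning. ICA generally makes them larger and more extensive, but the class is recording neither size nor extent. Whether the components it removes are artefactual or partly neural therefore has no bearing on the exercise.

The lab's routine model is sufficient. She should apply the pulse and respiration regressors, 24 motion terms and a 0.01 Hz high-pass filter identically to both periods. She can then estimate each volunteer's network maps and run paired tests in both directions, with the usual correction for multiple comparisons. The class should expect significant changes to be reductions.

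I approve the outline as written, with no additional denoising runs.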